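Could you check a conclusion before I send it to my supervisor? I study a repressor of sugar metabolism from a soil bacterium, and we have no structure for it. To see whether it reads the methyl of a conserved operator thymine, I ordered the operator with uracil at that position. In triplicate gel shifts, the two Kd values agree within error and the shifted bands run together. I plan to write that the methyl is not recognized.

Your conclusion rests on uracil alone. Losing the methyl may let the complex rearrange and recover the energy without changing gel mobility, so contact remains unresolved.

Measure replicate affinities with C:G and 5-methyl-C:G there, and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. Then footprint the thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with repressor. Methylcytosine rescue with a normal footprint supports recognition. If uracil alters cleavage only when protein is bound, its Kd describes a different complex. How often this happens is unknown, so check your own operator.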